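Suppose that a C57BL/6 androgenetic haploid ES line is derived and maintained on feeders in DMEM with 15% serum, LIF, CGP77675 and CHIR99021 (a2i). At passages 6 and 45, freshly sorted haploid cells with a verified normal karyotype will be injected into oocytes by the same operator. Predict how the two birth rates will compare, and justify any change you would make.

Model answer: Chromosome abnormalities might be expected in an older line, but the karyotype check excludes gross ones.

What remains is long residence in a medium suited to launching the culture. Cells can keep their chromosomes and their vigour while the regulatory marks they inherit are gradually lost.

Here those marks are paternal methylation at H19 and IG-DMR, which erodes in serum plus a2i. Serum is the probable cause, though this is unproven. Passage 45 should therefore give fewer pups, by an amount that cannot be predicted. Blaming age alone would be mistaken, because suitably maintained lines still perform well at that stage.

The change is to confine serum to the outgrowth and first one or two passages. It cannot be omitted altogether, as the outgrowths then fail to passage. Thereafter the line should live in serum-free N2B27 on feeders, with 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF continuing uninterrupted from the day of plating.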